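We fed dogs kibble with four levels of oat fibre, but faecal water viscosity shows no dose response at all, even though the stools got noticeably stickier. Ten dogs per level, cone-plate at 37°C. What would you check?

Your flat result is probably real. Most oat fibre is made from hulls and is largely insoluble cellulose, hemicellulose and lignin, with very little beta-glucan. It ends up in the pellet when you prepare faecal water, so it can change stool texture without thickening the liquid. Check the supplier's specification for soluble fibre and beta-glucan first. Even if it is a bran product, beta-glucan is mostly fermented in the colon, so little would survive to the faeces.

Next, consider whether the preparation hides a difference. Dilution pushes everything towards water, which reads about 0.7 mPa·s at 37°C, and hard spinning removes mucus and swollen material. Bacterial enzymes also keep degrading polymers while samples wait. Compare a few fresh control and top-dose stools, kept on ice and minimally diluted, after gentle and hard spins.

Then look at the raw torque. Below about 10% of full scale on a typical cone-plate viscometer, small differences get lost. Run water and a low-viscosity standard, and raise the speed if needed.

If it stays flat, measure the stickiness directly with a probe tack test on whole stool, or measure yield stress with a vane. Record dry matter and the water retained in the pellet alongside, since moisture alone could explain the change.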